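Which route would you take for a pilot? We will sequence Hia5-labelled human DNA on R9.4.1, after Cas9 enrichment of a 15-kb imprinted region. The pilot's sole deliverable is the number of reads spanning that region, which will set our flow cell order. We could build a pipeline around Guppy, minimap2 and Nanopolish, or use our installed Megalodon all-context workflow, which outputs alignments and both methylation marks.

Your reads will carry two modifications within one stretch of signal, and that can confuse software which handles each well alone. Megalodon's all-context model loses much of its CpG accuracy beside 6mA, probably because the combined currents are unfamiliar. For measuring methylation on such reads, one uses Nanopolish or nanoHiMe for CpGs and calls 6mA separately in roughly 50-bp windows.

To mislead you, however, a faulty CpG call has to enter your result. Some may well be faulty here, but you are counting alignments, and a read spans the region whichever methylation states are assigned to it.

Take the installed Megalodon workflow. Count the primary alignments that cover the full 15 kb, and size your order from that number.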